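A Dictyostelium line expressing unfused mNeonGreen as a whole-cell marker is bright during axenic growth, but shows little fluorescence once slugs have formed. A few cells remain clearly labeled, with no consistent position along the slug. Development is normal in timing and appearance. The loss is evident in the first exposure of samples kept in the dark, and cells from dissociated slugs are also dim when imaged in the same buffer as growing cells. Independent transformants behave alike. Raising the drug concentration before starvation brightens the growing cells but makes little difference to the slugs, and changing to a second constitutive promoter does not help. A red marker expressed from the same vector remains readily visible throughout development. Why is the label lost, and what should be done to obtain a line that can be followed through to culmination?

The likeliest problem is mNeonGreen itself. When its C-terminus is free, as it is in the unfused protein, it can be bright in growing cells yet dim in slugs, possibly because that end triggers degradation during development. Your controls argue against bleaching, optics, copy number and promoter choice. The effect may not hold in every lab, so compare any replacement with your current line at both stages, using identical settings.

1. Replace the fluorophore in the same vector. Your red marker is the safest choice. If you need the green channel, use the fast-maturing yellow protein Achilles, which stays bright in slugs and works with 488 nm excitation and a GFP filter. You can try GFP(S65T) alongside.
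2. Keep selection on until starvation, and choose transformants by their brightness and uniformity in slugs and culminants.
3. If the mechanism matters, blot growing cells and slugs for mNeonGreen. A lost band suggests degradation or reduced synthesis, while a persistent band suggests nonfluorescent protein.

For tracking individuals, mix 2 to 5% labeled cells with unlabeled ones.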